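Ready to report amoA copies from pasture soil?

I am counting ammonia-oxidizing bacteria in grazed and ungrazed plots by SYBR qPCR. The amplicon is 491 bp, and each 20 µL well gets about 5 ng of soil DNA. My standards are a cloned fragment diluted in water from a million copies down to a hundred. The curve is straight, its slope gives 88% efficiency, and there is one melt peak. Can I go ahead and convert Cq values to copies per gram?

Best answer: Not yet. Your standards hold only picograms of DNA or less, while your samples hold nanograms. With an amplicon this long, nearly empty wells can amplify much less efficiently. The standards then cross the threshold late, and your soils can read several times too high. A respectable standard curve can hide this.

Rerun with non-target DNA at 0.05 ng/µL final, which is 1 ng per well. Use something without sites for your primers, such as pUC19, and put it in the master mix shared by standards, samples and blanks. Linearize your standard too.

Then judge the wells individually. Export fluorescence without baseline subtraction, let LinRegPCR estimate the baselines, and fit log10 fluorescence against cycle over four to six exponential cycles. Percent efficiency is 100 × (10^slope − 1). You want standards and soils to agree, within a range of 70–110%. Blanks should remain negative and the melt peak unchanged.

The evidence comes from one laboratory, and not every master mix responds, so include wells without carrier for comparison.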